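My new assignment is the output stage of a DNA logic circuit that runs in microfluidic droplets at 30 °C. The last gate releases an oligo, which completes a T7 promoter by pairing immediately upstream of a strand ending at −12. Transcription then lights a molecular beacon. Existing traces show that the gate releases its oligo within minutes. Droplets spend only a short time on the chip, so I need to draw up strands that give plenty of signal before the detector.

The released oligo should belong to the template strand. Keeping that strand whole feels safer because the polymerase reads it, but doing so puts the −12 nick in the non-template strand and roughly doubles the response time. A template nick gives nearly intact speed. I'll therefore order one continuous non-template strand spanning docking arm, promoter and transcribed region, end the template at −12, and have the gate supply the rest. The ratio is only loosely established, so I'll compare early beacon slopes for both arrangements in our droplets.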